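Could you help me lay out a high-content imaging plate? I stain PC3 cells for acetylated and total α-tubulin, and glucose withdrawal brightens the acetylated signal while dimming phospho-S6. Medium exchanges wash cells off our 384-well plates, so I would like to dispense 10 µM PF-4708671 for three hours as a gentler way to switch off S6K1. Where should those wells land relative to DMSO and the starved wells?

Expect them to land below DMSO, opposite to starvation. Starvation inactivates S6K1 and removes its Thr389 phosphate, whereas PF-4708671 inactivates it while increasing that phosphorylation. The drug may therefore drain the dephosphorylated form thought to support tubulin acetylation, whichever instrument you use.

Keep starvation as your positive control. Image several drug doses and times, dividing each well's acetylated-to-total intensity ratio by that of matched DMSO wells. The evidence is narrow and the mechanism unproven, so blot parallel cultures to check that the drug lowers phospho-S6 and acetylation while raising phospho-Thr389.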